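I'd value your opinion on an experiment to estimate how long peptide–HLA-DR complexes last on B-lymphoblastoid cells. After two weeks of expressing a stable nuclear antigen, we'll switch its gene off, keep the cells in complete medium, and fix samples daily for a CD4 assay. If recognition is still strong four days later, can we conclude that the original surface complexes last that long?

You would be inferring lifetime from a level, after cutting off supply a long way upstream. A level can hold steady because nothing leaves or because losses are replaced, and a reservoir below the cut-off keeps replacement going.

Your reservoir is the protein already made. It can continue feeding class II after transcription stops, so you risk crediting the original complexes with the work of their successors and overestimating their lifetime.

You can look for replacement directly, because class II epitopes, like class I, can be acid-stripped from these cells without killing them. Forty-eight hours after switch-off, put half the culture in 0.131 M citric acid and 0.066 M Na2HPO4, pH 3.1, for 20 minutes on ice. Neutralise with excess complete medium and wash several times. Fix an aliquot at once, confirm that its recognition is near background, and check survival in the remainder.

Reculture both halves with the gene still off, fixing samples over the next few days. If the protein persists, expect substantial recovery in the stripped half. That would demonstrate continuing supply, and you should then report the four days as the duration of presentation, without assigning it to individual complexes.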